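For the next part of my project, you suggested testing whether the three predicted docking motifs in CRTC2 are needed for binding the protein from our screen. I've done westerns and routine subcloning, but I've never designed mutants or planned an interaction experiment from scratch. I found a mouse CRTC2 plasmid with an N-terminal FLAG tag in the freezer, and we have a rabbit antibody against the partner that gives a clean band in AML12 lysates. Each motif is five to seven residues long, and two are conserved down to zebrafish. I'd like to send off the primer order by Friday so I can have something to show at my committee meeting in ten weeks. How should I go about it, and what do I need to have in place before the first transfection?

Mutate each motif and test whether each mutant brings down the endogenous partner in a FLAG pulldown from AML12 cells. Make wild type and all three mutants with and without S171A, giving eight constructs. Phosphorylation at S171 helps hold CRTC2 inactive in the cytoplasm, so a mutation that happened to raise it could make a dispensable motif look essential. Then add a triple on both backgrounds, because docking motifs can cover for each other.

Send the freezer plasmid for whole-plasmid sequencing today, and check that your motif and phosphosite coordinates use mouse numbering. In each motif, change the three or so consensus or most conserved residues to alanine, avoiding known regulatory serines such as S171 and S275. Design back-to-back primers in NEBaseChanger for Q5 mutagenesis, including an S171A pair, build the combinations sequentially, and sequence every finished plasmid.

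Before transfecting, have matched endotoxin-free preps, empty vector, a GFP plasmid, anti-FLAG beads, mouse anti-FLAG for blotting, a phospho-S171 antibody (S171A is its negative control), and protease and phosphatase inhibitors. AML12 cells can transfect poorly, so optimise with GFP first. If the partner runs near 50 or 25 kDa, elute with FLAG peptide to keep antibody chains out of the way.

While cloning, pilot wild type against empty vector. Use one 10 cm dish and about 10 µg DNA each, and lyse at 48 hours in 50 mM Tris pH 7.5, 150 mM NaCl and 0.5% NP-40 with inhibitors. Clear the lysate, save 5% as input, rotate with 20 µl beads for two hours at 4°C, wash four times, and blot for both proteins. If the partner is nuclear, also try 10 µM forskolin for 30 minutes to move CRTC2 there. Without a clear signal by week four, switch to coexpressing both proteins in 293T cells.

Allow weeks one to four for cloning and the pilot, and five to eight for three independent comparisons, leaving two spare. Divide recovered partner and phospho-S171 by recovered FLAG, and compare each mutant with its parent, wild type or S171A. A reproducible drop on both backgrounds with normal expression and localisation supports a requirement for that motif, while a drop only in the triple suggests redundancy. If phosphorylation rises and S171A restores binding, the mutation probably acts through regulation. Without rescue, check phospho-S275 and a known partner such as CREB before proposing a contact, since inhibition at that site or misfolding could look the same.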